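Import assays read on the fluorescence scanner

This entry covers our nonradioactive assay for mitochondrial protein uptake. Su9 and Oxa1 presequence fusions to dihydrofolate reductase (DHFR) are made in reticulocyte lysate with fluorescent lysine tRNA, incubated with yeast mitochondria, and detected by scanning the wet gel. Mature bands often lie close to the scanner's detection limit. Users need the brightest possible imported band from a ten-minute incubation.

1. Use the translation as it is, without diluting it. Ammonium sulfate precipitation and urea unfolding may seem helpful, but they can depress import with these strong presequences, probably by removing targeting factors. Changing the label does not remove that risk.
2. Give 50 µg of mitochondria ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH, so that they are energised beforehand. Avoid protease pretreatment, since Tom70 assists uptake.
3. Pipette the lysate in last and mix promptly, because diluted precursor can aggregate. Titrate upward from 1% by volume until the signal levels off.
4. Halt uptake by tenfold dilution in ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Remove outside protein with proteinase K (100 µg/ml, 30 minutes on ice). Run a depolarised control, since folded DHFR can resist digestion.
6. For each new construct, split a translation and denature half, because evidence exists for only a few fusions. Keep whichever preparation gives the brighter protected mature band, as this accounts for handling losses.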